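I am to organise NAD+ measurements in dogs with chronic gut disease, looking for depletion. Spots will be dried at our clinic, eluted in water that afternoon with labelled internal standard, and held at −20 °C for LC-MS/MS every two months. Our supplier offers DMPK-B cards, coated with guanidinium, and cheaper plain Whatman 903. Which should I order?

Ion suppression from the coating should be compensated by the labelled standard. The larger issue is that rewetted biological material will sit for weeks, and wherever enzymes remain intact, a specimen can drift from its original composition. Thawed brain in a warm Golgi-Cox staining bath digests itself, probably before the stain can mark its neurons.

My eluates could drift upward. Human NAD+ decreases on plain cards, but can increase about 2- to 2.7-fold in their frozen water eluates, probably because enzymes revive. If dogs are similar, a reassuring value could hide a deficient animal.

I will order the guanidinium cards, which prevent that increase with human blood, and still elute promptly. Since I am extrapolating, I will compare fresh and two-month portions from several dogs, including sick ones, and require 85–115% agreement. If I ever have to use plain cards, I will add two volumes of acetonitrile before freezing and validate that too.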